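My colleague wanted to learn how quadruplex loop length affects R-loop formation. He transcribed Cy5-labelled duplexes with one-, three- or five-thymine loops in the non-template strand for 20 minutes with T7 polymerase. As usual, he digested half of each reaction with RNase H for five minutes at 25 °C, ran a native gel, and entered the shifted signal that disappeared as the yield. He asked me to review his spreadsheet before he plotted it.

The spreadsheet mixes up how much R-loop formed with how easily it was digested. Under these mild conditions, the faster shifted species, an R-loop carrying a DNA quadruplex, can partly survive. The single-thymine construct should be most resistant, so the error tracks the very variable he is studying.

I recommend returning to the undigested lanes and plotting the two shifted bands together as a percentage of total lane DNA. Each band should also have its own column. The digests belong in a separate resistance plot, showing the faster band's lane share after digestion over its share before.

He still needs evidence of identity. Transcription with ITP and GMP in place of GTP should give neither band, while 7-deaza-GTP and GMP should give only the faster. Untranscribed DNA, slowly annealed in 100 mM KCl and 40% PEG-200, will locate quadruplex alone. Anything running there or persisting with ITP should stay uncounted for now.

Other groups' experience with resistance is mixed, so I would also request digestion time courses at 25 and 37 °C beside that marker.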